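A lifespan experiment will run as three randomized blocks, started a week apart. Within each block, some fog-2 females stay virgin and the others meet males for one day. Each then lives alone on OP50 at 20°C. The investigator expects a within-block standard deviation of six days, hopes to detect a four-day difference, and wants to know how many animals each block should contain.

These females lack self-sperm, so each treatment opens a different route to early death, and blocking closes neither. Virgins can lose somewhat over half their number to vulval rupture. Mating almost eliminates rupture, but reproduction can outlast competent egg laying, and internal hatching takes about half. Desiccation takes very few.

Each animal has one fate, so the fraction dying of age is r = 1 − rupture fraction − hatching fraction − desiccation fraction. Plan on r = 0.40–0.45 for either treatment, far below the roughly 0.9 familiar from hermaphrodites.

Starting N animals yields Nr age-related deaths. For 80% power at two-sided 5% significance, Nr must reach 16 × (6/4)² = 36. Hence N = 36/0.40 = 90, or 30 per treatment per block. Divide the mated allocation again by mating success.

Because different filters select the two groups, their lifespans are conditional on escaping those fates. Tabulate losses by cause, and compare again with rupture and hatching counted as deaths.

Reports from different laboratories conflict, so measure r in a full-lifespan pilot.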